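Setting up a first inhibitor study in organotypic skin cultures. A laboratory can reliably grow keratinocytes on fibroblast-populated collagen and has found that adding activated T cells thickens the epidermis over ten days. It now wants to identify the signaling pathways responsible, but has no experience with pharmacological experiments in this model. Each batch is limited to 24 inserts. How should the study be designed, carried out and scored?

I'd test a small panel of well-characterized inhibitors at one dose each, then confirm hits independently. The main difficulty is separating blocked signaling in the skin from T cell suppression or simple toxicity.

First, titrate the drugs on keratinocyte monolayers and activated T cells, choosing the lowest concentration that blocks the target without killing cells. Reasonable starting points are:

- Tofacitinib at 0.3 to 1 µM tests JAK signaling, including IL-22 responses, and is my best bet. Check phospho-STAT3.
- Erlotinib at 0.1 to 0.3 µM tests EGFR, although it may also thin normal epidermis. Check phospho-EGFR.
- Neutralizing antibodies against IL-17A or TNF, at about 10 µg/mL, cover cytokines that don't signal directly through JAKs.

For the first batch, run vehicle, tofacitinib and erlotinib, each with and without T cells, in triplicate. Use the remaining six inserts for anti-IL-17A and its isotype control, both with T cells. Repeat across three independent batches, ideally with different T cell donors.

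Randomize insert positions and match DMSO at 0.1% or less. Activate the T cells beforehand, add inhibitors to the medium beneath the insert an hour before introducing them, and renew every two days. Freeze spent medium for cytokine and LDH measurements. On day ten, bisect each culture, fixing half for paraffin and freezing half for RNA or protein.

Make viable epidermal thickness, excluding the stratum corneum, your primary outcome. On coded H&E slides, measure ten evenly spaced points in each of three sections, avoiding the edges. Embed carefully on edge, because oblique cuts mimic thickening. Add Ki67, keratin 16, cleaved caspase-3 and CD3 staining. Average to one value per insert, include batch as a blocking factor, and test whether each drug shrinks the difference between cultures with and without T cells.

Before calling an inhibitor negative, especially tofacitinib, vary its start time in a follow-up batch. Pathways can act at different stages of a co-culture, and a drug that fails when given at setup can work when added later. This may not apply to your model, but renewal only covers drug loss, not adaptation to early exposure. Compare dosing from the start with vehicle until day one or three, then drug, beginning before thickening appears. Check target inhibition in the tissue too.

Confirm hits with a dose response and an unrelated inhibitor. If T cell numbers or cytokines fall, repeat using activated T cell conditioned medium to locate the effect. If nothing works despite target inhibition, try combined blockade.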